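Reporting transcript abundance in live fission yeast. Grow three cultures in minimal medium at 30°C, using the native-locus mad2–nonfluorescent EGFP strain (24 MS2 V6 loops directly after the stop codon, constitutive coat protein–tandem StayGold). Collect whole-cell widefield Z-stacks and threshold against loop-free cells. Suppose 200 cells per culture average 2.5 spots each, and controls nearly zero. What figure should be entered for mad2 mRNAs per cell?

Each MS2 loop binds a coat protein dimer, so 24 loops gather enough StayGold to show one transcript as one spot. The nonfluorescent EGFP adds no signal, whole-cell stacks cover the full volume, and so few molecules rarely overlap. The nearly empty controls show that coat protein aggregates and noise contribute little.

Could bound loops delay decay or outlast the message and inflate the count? They would have to persist for a sizeable fraction of the mRNA's lifetime. That is a concern with older, tightly binding arrays, but V6 has weaker binding and wider spacing so that it is degraded along with the transcript. Substantial inflation is therefore unlikely here, and two or three copies is a reasonable level for a weakly expressed checkpoint gene at its native locus.

Enter **about 2.5 mad2 mRNAs per cell**, described as MS2-tagged transcripts counted in live cells, with the standard deviation of the three culture means (n = 3, 200 cells each).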